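Dear student,

When a membrane protein resists cold detergent in both normal and mutant cells, it is tempting to call its attachment to lipid rafts unchanged. But even a feeble attachment survives the cold. At an intermediate temperature, around 20°C, the weakened one can give way while the normal one holds.

A mouse brain region can likewise stain almost normally and support normal behaviour after many neurons have lost a receptor, probably because the others cover for them. Recording from single cells exposes the loss. The mechanisms differ, but each test can be passed with much of the function missing.

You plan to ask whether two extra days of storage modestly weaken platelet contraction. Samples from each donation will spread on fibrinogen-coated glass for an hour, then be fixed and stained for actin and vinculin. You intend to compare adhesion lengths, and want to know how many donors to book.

That number depends on the readout, and adhesion length resembles the cold extraction or the behavioural task. It hardly responds to mild myosin inhibition, even at super-resolution, apparently because little activity suffices to build an adhesion. If storage acts similarly, you could recruit generously and still declare it harmless.

Mild inhibition loosens the packing within adhesions and bundles, so base your numbers on that. Pilot STORM measurements of vinculin cluster area and density, and STED measurements of actin intensity per bundle width and myosin IIA cluster intensity. Include 3 µM blebbistatin, which should enlarge and thin out the vinculin clusters and lower both intensities. Sample 20 to 50 cells per condition, keep labelling and settings identical, and check force on microposts. Then calculate your donor count from the size and spread of the paired donor differences.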